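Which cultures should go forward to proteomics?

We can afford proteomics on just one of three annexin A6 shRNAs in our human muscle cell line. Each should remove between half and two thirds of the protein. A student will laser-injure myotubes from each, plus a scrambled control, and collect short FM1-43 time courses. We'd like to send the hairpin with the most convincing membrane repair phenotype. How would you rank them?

Find out which wounded cells are still there an hour later before you rank anything. With partial annexin A6 depletion, roughly half of short traces can't be called either way, yet most wounded cells come off the glass, while few controls do. Ranking by definite dye failures could make a strong hairpin look mild. The pattern is known for a single hairpin in one immortalized line, and other labs' results are mixed, so test it for each of yours.

Start by comparing fusion with the scrambled cultures. There is some evidence, though not much, that transduction before differentiation prevents myotubes from forming. Where fusion is poor, transducing about 8 hours into differentiation works. Assess depletion by immunofluorescence, because unfused cells contribute to a blot.

Next, chart targets and uninjured neighbors on gridded dishes for all four groups. Use one laser setting that most controls survive. On a two-photon system, 820 nm at 110 mW works, delivered as one 1.3-second scan over 1 square micrometer in 2 mM calcium.

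Sort the recordings into repaired (low plateau), unrepaired (large ongoing rise) and undetermined, starting from boundaries suggested by your controls with and without calcium.

At one hour, score every charted cell as attached or gone, and apply a viability stain. Never discard a record because the cell has vanished. Divide wounded cells lost by all cells wounded, and compare each hairpin with scrambled across independent experiments.

The biggest loss doesn't automatically win. It could come from failed repair, but also from weaker adhesion or an off-target effect. Look for neighbors that stay attached, living cells among those remaining, and unrepaired traces that predict disappearance. Agreement between hairpins provides your specificity check.

With cleanly divided traces, you can rank on dye. Wherever uninjured cells detach or dead cells linger, leave attachment out of the ranking. Otherwise, tabulate loss, viability and the three dye categories, and send the hairpin with the clearest wound-dependent loss that a second hairpin reproduces.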